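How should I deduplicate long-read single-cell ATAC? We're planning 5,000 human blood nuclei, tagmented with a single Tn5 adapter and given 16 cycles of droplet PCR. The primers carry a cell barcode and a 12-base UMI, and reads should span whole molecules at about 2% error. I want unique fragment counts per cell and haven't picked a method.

Best answer: Start with how the two ends of a molecule are related. If they can base-pair, one may be filled in from the other, and two labels then hold only one label's information.

Your adapter makes each strand self-complementary at its tips, so an untagged end probably loops back and copies the barcode and UMI. Joining the UMIs into a 24-base key would overstate their diversity, and rejecting repeats would sacrifice about half your usable reads.

Most dual-barcode reads in these libraries have matching UMIs, roughly 80% on one platform. Keep them, along with unmatched and single-barcode reads. Reverse-complement one tag, correct the cell barcodes against each other, and set aside pairs that can't be reconciled. Only about 62% of true UMI copies will agree exactly at your error rate, so call matches with an edit-distance cutoff that few within-cell shuffled pairs pass, and cross-correct UMIs only in that class.

Repeated priming could still give one fragment several UMIs, so do the deduplication itself by cell barcode and insertion coordinates.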